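Dear colleague,

A sugar with no entry in the UniMod database never reaches the reference library that FragPipe 22.0 builds by default from mass spectra. The sugar is in the sample, and is even identified, but the export step drops it every time. When a checkpoint asks for a credential that some real cases lack, the survivors look deceptively conventional. That brings me to your project.

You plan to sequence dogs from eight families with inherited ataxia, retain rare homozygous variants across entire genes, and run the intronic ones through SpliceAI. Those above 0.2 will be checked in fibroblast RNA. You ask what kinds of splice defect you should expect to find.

Your threshold is also a checkpoint whose rejects go unseen, with a score as the credential. I expect mostly conventional donor and acceptor defects. In people, damaging branchpoint variants can score little or nothing, and why is unknown. I suspect the same in dogs, which could leave a family wrongly unsolved.

Since no reduced threshold catches a zero, select and rank these separately by branchpoint overlap. Use canine maps if available, or try the unvalidated substitute of finding the consensus 15–40 bases before acceptors. Keep changes at the branchpoint or two preceding bases, and flag new acceptor dinucleotides between it and the natural acceptor. Then test my suspicion by assaying low scorers from both groups.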